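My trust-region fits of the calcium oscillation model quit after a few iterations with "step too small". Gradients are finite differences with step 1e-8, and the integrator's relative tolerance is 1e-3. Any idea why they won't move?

Your gradients are almost certainly dominated by integration error. At a relative tolerance of 1e-3, tiny parameter changes can alter the solver's adaptive steps, and dividing the resulting jitter by 1e-8 can swamp the true derivative. The predicted improvements never materialize, so the optimizer shrinks its trust region until it quits.

Tighten the relative tolerance to 1e-8 or 1e-9, set absolute tolerances well below each state's smallest meaningful value, and use central differences with a step of about 1e-4 on log parameters. Use a stiff solver such as BDF or LSODA if the spikes are sharp. To check, compute the gradient at your starting point with steps of 1e-3, 1e-4 and 1e-5, which should agree to about two digits. If they don't, or the fits become too slow, switch to forward sensitivities, available through CVODES or AMICI.

Once the fits move, they may settle on a flat line or the wrong frequency, because a small period error puts later spikes out of phase. In that case, start from parameters that oscillate, fit the first one or two cycles, and extend the window gradually. If that still fails, fit period, amplitude and spike width instead of the raw trace, or use multiple shooting.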